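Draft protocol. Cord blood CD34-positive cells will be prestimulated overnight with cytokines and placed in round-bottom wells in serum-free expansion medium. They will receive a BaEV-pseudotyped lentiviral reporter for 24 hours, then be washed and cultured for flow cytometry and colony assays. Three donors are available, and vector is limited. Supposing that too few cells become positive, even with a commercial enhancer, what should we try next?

Comments. The draft adjusts what is put into the wells while leaving the physical character of the liquid alone. A property that is never varied cannot show up as the cause of a poor yield, so troubleshooting tends to circle around doses and additives.

One such property here is viscosity, which in ordinary medium is close to that of water. In primary NK cells, raising it to about 3 centipoise (cP) with methylcellulose improves BaEV transduction some five- to eightfold, with no detectable toxicity. Prolonged receptor contact is a possible reason. Evidence in blood stem cells is only preliminary, but you might be calling these cells resistant when their medium is merely too thin.

Test moderate thickening next. The NK benefit peaks at intermediate viscosity and appears to depend on receptor expression, so check both.

1. Calibrate dilutions of a 3% stock of roughly 56 kDa methylcellulose at 37°C.
2. Split each donor between unthickened medium and final mixtures of 1.5, 3 and 6 cP, at two modest vector doses.
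3. Leave the enhancer out of the thickened wells, since in NK cells it does less alone and adds nothing in combination.
4. Wash after 24 hours. Count viable positive cells around day nine, and confirm that colony formation is preserved.
5. If there is no gain, verify the final viscosity and the expression of BaEV receptors.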